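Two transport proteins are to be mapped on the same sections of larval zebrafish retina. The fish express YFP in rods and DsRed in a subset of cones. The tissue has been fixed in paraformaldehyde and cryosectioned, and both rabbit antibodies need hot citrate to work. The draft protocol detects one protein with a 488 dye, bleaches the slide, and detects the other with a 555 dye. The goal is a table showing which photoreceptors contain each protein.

Withhold each reporter's channel from antibodies until you have shown it to be empty. To see why, write the light recorded from a cell in one channel and round as

I = T + B + R + C,

where T is target staining, B is background, R is surviving reporter, and C is dye carried over. I − B measures the target only if R and C are both zero. Each step deals with one of these terms.

First, measure R. Image unstained sections at the planned exposure before and after 20 minutes at about 100°C in 10 mM sodium citrate, pH 6, and again after bleaching. An identically treated non-transgenic sibling supplies the autofluorescence, and any excess is R. GFP can be quenched by this heating, whereas YFP and DsRed can endure both treatments. That knowledge is qualitative and not all labs agree, so your measurement decides.

Second, avoid R. If it remains, the draft could assign one protein to rods and the other to cones with T equal to zero in both. Keep 488 and 555 as cell markers throughout, and detect the targets successively in far-red. Alternatively, stain non-transgenic siblings.

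Third, remove C. Between rounds, use lithium borohydride at 1–2 mg/ml for 30 minutes under white light, then image for residue. Test each dye, since Alexa Fluor 647 may fade incompletely.

Fourth, keep T specific. Stain the weaker target first with a secondary. Use a directly conjugated primary afterwards, because fresh anti-rabbit secondary would also bind the first antibody. Any persistent label belongs last. Register the images using DAPI.

Finally, measure the full B with no-primary sections from the double reporter line. Enter a cell type as positive only when signal free of reporter overlap disappears in that control. Where only overlapping signal exists, enter "undetermined".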